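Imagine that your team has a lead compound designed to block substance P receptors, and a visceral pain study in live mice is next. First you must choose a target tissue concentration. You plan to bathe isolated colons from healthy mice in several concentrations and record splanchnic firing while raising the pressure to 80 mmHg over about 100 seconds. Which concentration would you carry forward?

You cannot choose from that curve, because it may stay flat for an excellent drug. In this tissue, blocking NK1 receptors with aprepitant leaves such quick responses without detectable change, yet shrinks the response to slow filling to 120 mmHg by roughly a third. So fill at 1 mL/h, all the way to 120. Give each concentration, vehicle and 10 µM aprepitant to separate preparations, and compare the areas under their normalised pressure-response curves. Take your target concentration from those data, with aprepitant showing you what effective blockade looks like.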